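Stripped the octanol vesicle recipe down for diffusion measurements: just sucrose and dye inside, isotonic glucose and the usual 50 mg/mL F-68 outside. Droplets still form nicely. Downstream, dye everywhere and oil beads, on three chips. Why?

Your double emulsions are probably bursting as the octanol dewets. Without glycerol, 50 mg/mL F-68 can rupture them, possibly through interfacial tension gradients. This varies between labs, so check dye retention after each change.

1. Lower the outer F-68 to 1 mg/mL, with 0.2 mg/mL inside.
2. If oil caps then persist, try slower confined flow (about 1 mm/s), more lipid or charge (25 mg/mL of 2:1 DOPG:DOPC), or one minute at 2,000 g.
3. If bursting continues, return to your original recipe with 15% v/v glycerol in both aqueous phases, keeping the sugars balanced.
4. If they still burst, make fresh lipid in octanol, since F-68 alone makes convincing droplets without enough lipid for a bilayer.

Watch just past the junction, and lower the flows if rupture always happens at one bend or constriction.

Restoring glycerol raises viscosity roughly 1.6-fold, so calibrate diffusion with free dye in the same mixture, or dilute it out gradually after collection, as it crosses the membrane.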